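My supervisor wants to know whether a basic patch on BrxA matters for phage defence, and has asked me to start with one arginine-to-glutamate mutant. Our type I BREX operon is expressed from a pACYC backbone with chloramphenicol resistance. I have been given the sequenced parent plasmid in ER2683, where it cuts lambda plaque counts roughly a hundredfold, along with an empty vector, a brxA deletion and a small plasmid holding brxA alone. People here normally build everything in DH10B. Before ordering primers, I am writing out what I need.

First I have to settle the host, because everything else depends on it. Recovering complete BREX assemblies in DH10B can yield nothing but inactivated operons. The likely reason is that the active system burdens some strains and broken copies are selected. Being highly competent, recA-deficient and free of methylation-dependent restriction is no guarantee against this. One hidden lesion could remove my entire hundredfold signal, and I would wrongly credit the arginine.

1. I will use ER2683, where our parent stays intact and restricts phage. Without that knowledge, I would transform a wild-type assembly into several strains and compare their fractions of intact, active clones.

2. I will make and verify the substitution in the small brxA plasmid. DH10B is fine for a harmless single gene.

3. I will amplify mutant brxA, amplify the remainder of the operon plasmid as two overlapping pieces, gel-purify all three and assemble them. A second reaction will get wild-type brxA.

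4. Both reactions will go directly into ER2683, with no cloning strain in between. After recovery, I will plate on 25 µg/mL chloramphenicol.

5. I will order whole-plasmid sequencing for several colonies, since reads across the edit and junctions would miss distant damage. Verified stocks will stay in ER2683.

6. I will run plaque assays on the mutant, wild type, empty vector and deletion, with at least three biological replicates. Dividing the empty-vector titre by each test titre gives fold protection.

If the sequences come back bad, the pattern will guide me. Varied damage in both constructs points to the host, and I should switch before picking more colonies. Damage confined to the mutant points to the mutation. The same error every time points to a template or primer.

The support for this host effect is qualitative and limited to one operon, so I won't assume that ER2683 suits our other systems without checking them.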